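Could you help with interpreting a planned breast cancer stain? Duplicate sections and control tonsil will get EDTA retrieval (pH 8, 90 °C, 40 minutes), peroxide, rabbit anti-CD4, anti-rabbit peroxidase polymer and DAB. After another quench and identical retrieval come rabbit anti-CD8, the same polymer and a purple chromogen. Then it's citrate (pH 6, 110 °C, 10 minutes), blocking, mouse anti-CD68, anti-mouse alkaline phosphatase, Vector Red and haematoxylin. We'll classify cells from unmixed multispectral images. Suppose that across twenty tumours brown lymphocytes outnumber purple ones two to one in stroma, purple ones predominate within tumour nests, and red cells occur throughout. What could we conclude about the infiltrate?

If this stain gave a wrong answer despite acceptable tonsil, the step to revisit would be the heating between the two rabbit antibodies. Surviving anti-CD4 could bind the second polymer and deposit purple on CD4 cells, inflating the CD8 count. Tonsil would expose gross carryover as widespread double staining in its T-cell zones, but might conceal a faint contribution.

To change the interpretation, carryover would have to make CD4 cells classify as purple. That is unlikely here. Forty minutes in hot EDTA should remove or denature most bound antibody, the DAB deposit shields what remains, and the quench deals with residual peroxidase. DAB also survives heating, so affected cells would be brown plus purple. Carryover would not readily produce brown cells in stroma and purple cells in adjacent nests. A section with anti-CD8 omitted would measure it if many double-coloured cells appeared. The final round uses a different species and enzyme after still hotter treatment, leaving little opportunity for cross-reaction.

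A second possibility is that macrophages, which express some CD4, inflate the stromal count. Erasing a twofold excess would require about half the supposed brown lymphocytes to be misidentified. With lymphocyte morphology and a separate CD68 channel available, that is improbable, provided red cells with weak brown staining are classed as macrophages.

The pattern can therefore be read as it appears. Across these tumours, CD4 lymphocytes outnumber CD8 lymphocytes about two to one in stroma, CD8 cells predominate among lymphocytes within nests, and CD68-positive macrophages occupy both compartments. This describes composition and location. Whether CD8 density is higher in nests than in stroma requires counts per area, while tumour killing, regulatory T-cell content and macrophage state require further markers.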